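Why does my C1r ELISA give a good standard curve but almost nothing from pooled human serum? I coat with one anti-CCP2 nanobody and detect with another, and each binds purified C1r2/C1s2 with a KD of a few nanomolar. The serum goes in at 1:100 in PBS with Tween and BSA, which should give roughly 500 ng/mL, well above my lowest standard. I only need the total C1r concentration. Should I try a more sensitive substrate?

Try 5 mM EDTA in the diluent first. Your serum C1r is mostly packed into C1 with C1q and C1s, which probably keeps the nanobodies from reaching it. Those KDs were obtained without C1q, one binder at a time. Calcium holds C1 together, and diluting in plain PBS may leave it assembled even when the equilibrium arithmetic says otherwise.

Use 1 mL of 0.5 M EDTA per 100 mL of PBS containing 0.05% Tween-20 and 0.5% BSA, and add no calcium. Make your standards and a serum series starting at 1:100 in that. Give them two hours on the coated plate at 37 °C, then wash and detect.

Put serum and purified C1r in your old diluent on the same plate. If EDTA boosts only the serum, that points to masking. The fix has little validation behind it, so also check for consistent values across dilutions, no further gain with more EDTA, agreement with matched EDTA plasma, and blank readings from C1s and C1r-depleted serum.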